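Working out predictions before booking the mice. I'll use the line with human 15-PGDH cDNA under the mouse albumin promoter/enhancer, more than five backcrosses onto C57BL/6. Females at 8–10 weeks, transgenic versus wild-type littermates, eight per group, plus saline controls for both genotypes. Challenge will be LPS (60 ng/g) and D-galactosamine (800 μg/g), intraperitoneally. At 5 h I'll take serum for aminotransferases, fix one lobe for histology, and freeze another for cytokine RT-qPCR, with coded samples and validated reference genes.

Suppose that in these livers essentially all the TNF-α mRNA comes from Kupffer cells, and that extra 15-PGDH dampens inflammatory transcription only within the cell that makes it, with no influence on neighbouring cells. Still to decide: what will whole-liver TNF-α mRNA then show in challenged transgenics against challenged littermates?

The prediction depends on whether the cells making extra 15-PGDH are those making TNF-α mRNA. The albumin promoter/enhancer drives expression in hepatocytes, whereas the transcript comes from Kupffer cells.

Leaky expression in Kupffer cells would connect the two, but it would have to supply enough enzyme, in enough of those cells, to blunt a strong LPS response. Albumin regulatory elements depend on hepatocyte transcription factors that macrophages largely lack. An integration-site effect is conceivable, but nothing here suggests one, and engulfed hepatocyte material would mostly be degraded.

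The denominator also deserves thought, because most liver RNA comes from hepatocytes. Galactosamine blocks their transcription, and unequal injury could shift the apparent abundance of a Kupffer-cell transcript. However, both genotypes receive galactosamine, massive cell loss is generally only beginning at 5 h, and the reference genes are validated. A twofold artefact would require roughly half the reference RNA to disappear in one genotype alone, which is unlikely.

Under the stated assumptions, whole-liver TNF-α mRNA should be about the same in challenged transgenics and challenged littermates, a ratio near 1, with both elevated above their saline controls. Dampening confined to hepatocytes cannot reduce a transcript made by their neighbours.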